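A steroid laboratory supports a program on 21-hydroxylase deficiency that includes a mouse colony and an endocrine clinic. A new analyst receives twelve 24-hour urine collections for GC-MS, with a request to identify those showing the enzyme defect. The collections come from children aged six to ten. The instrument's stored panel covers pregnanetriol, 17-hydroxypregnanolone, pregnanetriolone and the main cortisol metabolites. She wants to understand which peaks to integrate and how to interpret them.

A urinary marker follows from two things: which precursor collects behind the blocked enzyme, and what the body does to it before excretion.

In adult mice, both differ from what a clinical panel assumes. Their adrenals lack CYP17A1, so progesterone collects, and extensive hydroxylation turns it into compounds such as tetrahydroprogesterone with three extra hydroxyls. Mouse urine therefore calls for a full-scan search beyond the human library. These collections, however, come from children. Their adrenals express CYP17A1, and the stored panel was built for their metabolism, so it is the right one to use.

Its targets can be derived directly. Reduced 21-hydroxylation limits cortisol production, ACTH rises, and 17-hydroxyprogesterone accumulates. Reduction of that precursor gives 17-hydroxypregnanolone and pregnanetriol. Some is instead 11-hydroxylated to 21-deoxycortisol, which is excreted as pregnanetriolone. All three metabolites should thus rise relative to those of cortisol.

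The analyst can proceed as usual.

1. Record each collection's volume, along with the child's age, sex and any steroid medication.
2. Extract an aliquot, hydrolyze the conjugates and extract again, adding internal standards as the validated procedure specifies.
3. Prepare methyloxime-trimethylsilyl derivatives and run the stored panel with calibrators, a blank and quality controls.
4. Confirm each peak against its standard by retention time and ion ratios. Multiply concentration by collection volume to obtain daily excretion.
5. Divide each of the three precursor metabolites by the sum of tetrahydrocortisone, tetrahydrocortisol and 5α-tetrahydrocortisol.
6. Compare the excretion rates and ratios with reference intervals for age and sex.

Raised precursor metabolites and ratios, particularly for pregnanetriolone, support 21-hydroxylase deficiency and should go to the clinician for confirmation. No search for a new marker is needed.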